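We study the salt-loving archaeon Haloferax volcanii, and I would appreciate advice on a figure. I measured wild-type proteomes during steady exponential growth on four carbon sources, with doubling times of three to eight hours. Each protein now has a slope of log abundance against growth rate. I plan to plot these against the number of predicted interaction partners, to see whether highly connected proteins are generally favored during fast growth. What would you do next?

All your slopes rest on four conditions from one laboratory, yet your question concerns growth in general. One substrate-specific response or poor measurement can turn a slope around, and errors shared among proteins can flatten or invert your whole plot.

Before drawing it, search for all other wild-type, steady-state proteomes of this species with growth rates spanning twofold or more. Put them on common gene identifiers and convert to copy fractions. Within each study, take proteins detected in at least half the conditions and fit ln(fraction) against growth rate, using three points or more. Keeping studies apart prevents their baseline differences from becoming slopes.

For proteins covered by most studies, weight each slope by 1/SE², where SE is its standard error, and take the weighted mean. Watch for four-point fits that earn huge weights by luck.

Finally, recompute the correlation with connectivity from roughly 100 random selections of conditions at each of several sizes. Continued strengthening at the largest size suggests that noise still hides part of the association. You want dozens of conditions, so if few exist, call the figure provisional.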